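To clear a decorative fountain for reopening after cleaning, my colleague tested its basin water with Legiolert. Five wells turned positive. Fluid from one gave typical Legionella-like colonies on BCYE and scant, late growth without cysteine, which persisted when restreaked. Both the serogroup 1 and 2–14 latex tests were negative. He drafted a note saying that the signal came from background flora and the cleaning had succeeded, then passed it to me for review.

I would hold the note and list the sample as presumptive L. pneumophila. He has treated the plate and latex results as independent grounds for rejection, yet certain environmental strains show both traits together. Restreaking does not expose the mistake, since their weak growth persists. This behavior is known from groundwater, and its frequency in fountains is unknown, so he needs to identify what is in this tray.

He should pellet 1 mL of positive well fluid for two minutes at 13,000 × g, take it up in 200 µL of water, and heat it for ten minutes at 95°C. A 10 µL mip qPCR then takes 1 µL of that extract. Duplicate MALDI-MS on his colonies would also serve, provided at least one score exceeds 2.00.

Identification of L. pneumophila by either route confirms the result. Otherwise, he should examine the remaining four wells and any positive dilutions. Background flora becomes a defensible explanation only when these also fail, preferably with MALDI-MS naming a cross-reactor such as Stenotrophomonas maltophilia.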